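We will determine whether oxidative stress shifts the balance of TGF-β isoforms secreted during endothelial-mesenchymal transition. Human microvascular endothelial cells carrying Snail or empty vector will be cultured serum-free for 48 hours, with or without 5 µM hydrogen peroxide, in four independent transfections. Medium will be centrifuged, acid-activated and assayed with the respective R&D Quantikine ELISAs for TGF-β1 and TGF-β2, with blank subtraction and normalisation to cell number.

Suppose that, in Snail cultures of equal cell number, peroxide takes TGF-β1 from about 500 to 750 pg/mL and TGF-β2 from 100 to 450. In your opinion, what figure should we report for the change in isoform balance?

Your figures put the TGF-β2 to TGF-β1 ratio at 0.2 without peroxide and 0.6 with it, so the question is whether each signal belongs to the isoform named on the kit.

The two proteins are closely related, which makes cross-reaction worth considering. But a sandwich assay needs both antibodies to bind, and these kits discriminate well between isoforms, with cross-reaction of roughly a percent or less. If TGF-β2 had not changed, the extra 250 pg/mL of TGF-β1 would have to produce 350 pg/mL of false signal, meaning the kit detected the wrong isoform better than its own. At 1%, it would contribute about 2.5 pg/mL. Interference in the other direction is similarly negligible.

Background could also distort a ratio, particularly since serum carries plenty of latent TGF-β1. Your cultures are serum-free and blank-subtracted, though, and carry-over should be small. Nor will the peroxide drive the colour reaction, since cells consume 5 µM long before harvest and the wells are washed before development.

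Finally, acid activation releases latent growth factor, so you are measuring the total accumulated in the medium. That suits a question about secretion, although it doesn't tell you how much was active. Any constant calibration or recovery difference between the kits affects the ratio itself but cancels from its fold change.

I would report a threefold increase in the TGF-β2 to TGF-β1 ratio, from 0.2 to 0.6, in total secreted protein from Snail cultures. Alongside it, state that both isoforms rose, TGF-β2 by 4.5-fold and TGF-β1 by 1.5-fold, with TGF-β1 still the more abundant. Calculate the ratio change within each transfection and give the geometric mean and its interval. The same calculation for the empty vector will tell you whether the shift depends on Snail.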